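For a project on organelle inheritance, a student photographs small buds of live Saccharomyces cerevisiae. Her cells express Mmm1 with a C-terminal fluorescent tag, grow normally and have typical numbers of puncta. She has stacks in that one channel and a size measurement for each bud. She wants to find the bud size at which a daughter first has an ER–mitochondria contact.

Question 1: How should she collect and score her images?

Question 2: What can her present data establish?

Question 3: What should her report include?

Answer 1: She should image Mdm12 or Mdm34, C-terminally tagged at the native gene, together with a mitochondrial matrix marker. Stacks should span mother and bud in 0.2–0.3 µm increments. A bud scores positive when a punctum overlaps or abuts a mitochondrion in an individual slice. Puncta containing two subunits can set the permitted distance.

Answer 2: They show only which buds contain Mmm1 foci. In approximately a quarter of cells, this ER-anchored fusion also gathers away from mitochondria, without detectable partner subunits. Neither normal growth nor typical counts rules that out. A single such focus could turn a negative bud positive and make contacts seem to arrive early.

Answer 3: If she continues with Mmm1, she must verify each focus against mitochondria, ideally also against another subunit, and give the fractions of foci rejected and cells affected. This matters because the one-quarter estimate is not established across strains. She should add that proximity does not prove bridging, and that buds without ERMES may have other tethers.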